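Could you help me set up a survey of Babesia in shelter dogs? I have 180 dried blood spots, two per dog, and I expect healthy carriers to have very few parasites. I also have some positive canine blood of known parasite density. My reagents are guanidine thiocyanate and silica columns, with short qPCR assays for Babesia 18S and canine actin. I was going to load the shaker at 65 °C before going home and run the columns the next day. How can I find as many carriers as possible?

Begin with a one-hour lysis, and let the Babesia signal decide whether anything longer is acceptable. With sparse Plasmodium falciparum in blood spots, overnight heating in this buffer can make the parasite undetectable while host DNA yield improves. That evidence comes from one laboratory, has no known mechanism, and is not established for Babesia. Check it before spending your survey spots, because canine actin could not be relied on to warn you.

1. Dilute your positive blood in uninfected dog blood to a low but consistently detectable density. Make matching 50 µL spots, and dry and store them like your samples.
2. As a starting buffer, mix 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Keep the alcohol, and do not swap in guanidine hydrochloride.
3. Shake at least three spots per condition at 65 °C for one hour, two hours or overnight. Bind, wash and elute each set as soon as its time ends.
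4. Run both assays in duplicate, keeping elution and template volumes equal.
5. **Choose the time from the Babesia Ct alone.** With efficient amplification, relative recovery is about 2^(one-hour Ct − new Ct), so a three-cycle delay means roughly an eighth as much. If the signal disappears, use your detection-limit Ct to obtain an upper bound on recovery. An earlier actin Ct does not make up for a later parasite Ct.
6. Keep to one hour unless a longer incubation demonstrably recovers at least as much Babesia. On days when you cannot finish, leave the spots dry.
7. Put a weak positive spot and a blank through each survey batch. If that positive fails, use the dogs' second spots before calling anyone negative.

If you later want a long fragment for species identification, check the chosen conditions with that assay too.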